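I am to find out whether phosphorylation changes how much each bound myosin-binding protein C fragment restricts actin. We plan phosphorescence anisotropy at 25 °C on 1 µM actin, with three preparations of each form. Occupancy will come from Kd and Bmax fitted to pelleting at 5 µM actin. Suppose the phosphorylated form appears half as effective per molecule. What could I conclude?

"Per molecule" is a ratio, and my denominator would be borrowed from different conditions. Fitted constants summarise binding where it was measured. Elsewhere they may fail, and unequally for two proteins, so the error needn't cancel.

With these fragments, fivefold less actin can leave one construct at about half its predicted occupancy while a relative behaves. The evidence is thin and the cause unknown. But if my phosphorylated form falls short, I would mistake fewer bound molecules for less effective ones, in all three preparations. Depletion correction is necessary but cannot rescue this, since omitting it errs the other way.

So I could claim nothing per molecule until I had measured both occupancies under spectroscopy conditions. I'll pellet each form with 1 µM actin in 200 µl, matching label, phalloidin, buffer and temperature, cover the whole titration, and use only those values.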